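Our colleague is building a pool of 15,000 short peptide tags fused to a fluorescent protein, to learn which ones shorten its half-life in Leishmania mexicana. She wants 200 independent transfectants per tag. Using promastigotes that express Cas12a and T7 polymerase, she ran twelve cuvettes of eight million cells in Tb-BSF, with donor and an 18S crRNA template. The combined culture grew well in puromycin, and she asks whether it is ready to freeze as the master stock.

Rebuild the pool with the Lonza Basic Parasite Nucleofector kit, at 10⁸ cells per cuvette. Cas12a cutting supplies one gain, but the kit adds roughly another 20-fold, reaching about 1% of input cells. Her twelve Tb-BSF transfections probably founded around four lineages per tag, a shortage that healthy growth conceals.

She needs 15,000 × 200 ÷ (10⁸ × 0.01) = 3 cuvettes, and should order six. Each takes washed cells in 100 µL of kit reagent, plus 10 µg each of linearized donor and validated crRNA template, heat-sterilized together in 20 µL of water. She should use the supplied cuvette as well, since the contributions of reagent, cuvette and volume have not been separated. After one X-001 pulse, the cells recover in 20–50 mL, with puromycin added to 40 µg/mL six hours later and Cas12a selection continued.

That 1% is a planning figure. Early limiting dilutions of a pilot and the final pool will give her own rate, as −ln(empty fraction) ÷ cells seeded per well. Before freezing, she should compare tag abundances with the plasmid library by sequencing.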